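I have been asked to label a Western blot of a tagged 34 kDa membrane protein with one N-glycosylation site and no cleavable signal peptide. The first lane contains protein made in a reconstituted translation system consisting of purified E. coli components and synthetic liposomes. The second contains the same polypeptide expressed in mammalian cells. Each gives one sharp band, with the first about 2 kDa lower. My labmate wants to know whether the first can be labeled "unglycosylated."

Pairs of bands like these usually arise because oligosaccharyltransferase adds a glycan in the endoplasmic reticulum, slowing the protein relative to the bare chain. When a fast form comes from cells, it may never have received a glycan, or it may have had one removed or trimmed almost to nothing.

In that situation I would run Endo H and PNGase F digests of a high-mannose form next to each other. Endo H leaves one GlcNAc, which can sometimes visibly slow a small membrane protein, so the pair would tell me whether my gel separates one sugar from none.

This first sample, though, came from purified bacterial translation components and synthetic lipid. There was no oligosaccharyltransferase and no glycan donor. No glycan was attached, so no remnant can be present, and the usual label is right. I can finish the figure in the normal way.

1. I'll match the lanes to the loading record, because the assignment rests on where the sample came from.
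2. I'll check the band against the markers for a plausible full-length position, remembering that membrane proteins often run somewhat away from their calculated mass.
3. I'll label the first lane "unglycosylated, cell-free" and name the translation system in the legend.
4. I'll label the second lane by its cell source and describe its slower migration as consistent with glycosylation.
5. If my labmate also wants to state that the upper band carries an N-glycan, I'll denature some cell lysate, add nonionic detergent, and run portions with and without PNGase F. A downward shift would confirm that separate claim.

I don't need to demonstrate single-sugar resolution or book mass spectrometry for the first lane. I'll tell my labmate to go ahead with the label.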